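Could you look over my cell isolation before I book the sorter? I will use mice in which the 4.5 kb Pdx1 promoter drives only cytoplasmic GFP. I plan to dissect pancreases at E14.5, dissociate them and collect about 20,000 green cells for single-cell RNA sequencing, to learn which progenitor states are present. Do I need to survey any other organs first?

You can skip the survey. It matters when this promoter drives FGF10, because that transgene also acts in embryonic lung and leaves about half of founders with malformed lobes. Your GFP is an inert marker that stays inside the cell, and only dissected pancreas goes into the tube. Any green lung cells could neither join your sample nor influence it.

Trim away stomach and duodenum, dissociate and filter the pancreases, and set the GFP gate with pancreas from nontransgenic littermates. Then collect live, single green cells for sequencing. Go ahead and book the sorter.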